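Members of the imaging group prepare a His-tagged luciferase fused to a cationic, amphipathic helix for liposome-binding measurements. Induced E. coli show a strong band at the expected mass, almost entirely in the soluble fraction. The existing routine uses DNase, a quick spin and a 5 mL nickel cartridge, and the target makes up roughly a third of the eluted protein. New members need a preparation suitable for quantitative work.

1. Break cells in 40 mM Tris pH 8.0 with 500 mM NaCl, adding EDTA-free protease inhibitors to limit degradation.
2. Delay centrifugation. Combine nine parts crude lysate with one part 2% N-lauroylsarcosine (sarkosyl) in matching buffer, and rock for 15–18 hours at room temperature. This matters most, because such fusions can miss the resin, possibly through tag masking, and DNase and speed may not prevent that.
3. Clear particles by spinning (15,000 × g, 45 minutes, 4°C) and filtering (0.45 µm, then 0.22 µm).
4. Bind to nickel and rinse with the lysis buffer. Recover the target using a linear gradient ending at 500 mM imidazole plus 0.2% sarkosyl.
5. Remove detergent by dialysis, because it would disturb liposomes.
6. Initially, process an untreated half too, since few scaffolds have been tested. Immunoblot the unbound and wash fractions, and multiply eluted protein by fractional purity to compare recovery.
7. Measure light output per mole, look for clipping, and run dynamic light scattering. Folding usually survives, but detergent-sensitive or protease-sensitive enzymes may be unsuitable.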